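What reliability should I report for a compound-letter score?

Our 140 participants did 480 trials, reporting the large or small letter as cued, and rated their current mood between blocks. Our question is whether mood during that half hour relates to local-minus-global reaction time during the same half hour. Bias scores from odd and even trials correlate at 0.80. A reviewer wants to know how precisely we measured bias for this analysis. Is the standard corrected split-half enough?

Report the corrected split-half, 2h/(1+h) = 1.60/1.80 = 0.89, and go ahead with your analysis.

That figure would mislead if you used it to select a trait measure or predict agreement across weeks. Cued-letter bias shifts between sessions and tends to retest at just 0.3-0.4, so an undirected matching task can outperform it despite a lower split-half.

However, your question concerns bias and mood within the same half hour. Any temporary state is part of what you set out to measure, and nothing needs to persist until another day. Within-session consistency answers the reviewer.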